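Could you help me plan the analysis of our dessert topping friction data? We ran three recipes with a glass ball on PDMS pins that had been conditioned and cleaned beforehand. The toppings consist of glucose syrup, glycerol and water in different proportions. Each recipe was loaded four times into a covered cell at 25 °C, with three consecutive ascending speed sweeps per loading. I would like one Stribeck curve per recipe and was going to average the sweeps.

Go ahead and average them. Pooling sweeps can mislead with emulsions such as cheese spreads, where sliding appears to merge fat droplets into a film that lowers later friction by a different amount in each recipe. There you would build the curve from the first sweeps of fresh aliquots. Your toppings are fat-free solutions, so they have no emulsion to break.

Average the three sweeps at each speed within each loading. Then plot the mean and standard deviation of the four loading averages for each recipe.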